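You might think that a designed protein which stays folded when heated must be ready to bind its target. Yet it can bind poorly, possibly because its helices are arranged wrongly, and a crosslink far from the binding site can help greatly. You have to measure affinity.

You might also think that a mouse whose gut bacteria have regained their numbers after antibiotics has accepted its faecal transplant. But numbers recover without any transplant, so you have to examine composition. Twice, passing an easy test has been mistaken for passing a hard one.

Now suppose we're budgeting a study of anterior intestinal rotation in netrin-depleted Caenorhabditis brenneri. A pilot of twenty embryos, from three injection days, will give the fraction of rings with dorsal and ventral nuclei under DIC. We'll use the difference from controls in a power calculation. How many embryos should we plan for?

Our easy test is where the nuclei sit, and the hard one is whether the cells moved. In C. elegans, nuclei can pass while cells fail, so an almost universal defect looks marginal. If that holds here, which needs checking, we'd budget for hundreds of embryos and obtain a precise underestimate.

Run the pilot with labelled membranes, timing it from this species' controls. Reslice each ring, and score rotation only when both boundaries have moved the same way from the dorsal and ventral midlines. Follow the left and right cells from beforehand to distinguish reversals. Then calculate your sample size from those frequencies of normal, reversed and absent rotation.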